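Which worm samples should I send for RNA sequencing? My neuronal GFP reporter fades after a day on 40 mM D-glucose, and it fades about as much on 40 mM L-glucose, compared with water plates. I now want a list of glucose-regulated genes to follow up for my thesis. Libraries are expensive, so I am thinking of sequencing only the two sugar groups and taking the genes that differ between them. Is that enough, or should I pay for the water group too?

Pay for water, and add a 40 mM sorbitol group as well. Your proposed comparison finds only genes that distinguish the two glucose forms, so it could miss the very response that made you start this project.

L-glucose is useful for asking whether metabolism is required. However, it is as chemically reactive as D-glucose and can have biological effects of its own. A gene that responds equally to both would disappear from your list. Adding water would reveal that gene, but you still could not tell whether glucose or osmolarity moved it. Sorbitol, which is nonreducing, provides the missing comparison.

Start with an inexpensive imaging run. Put 400 µL of 1 M D-glucose, L-glucose or sorbitol, or the same volume of water, onto 10 mL plates. Let them dry for a day, seed them, and expose L4s for 24 hours. Try killed bacteria too, keeping all four groups, because a live lawn can metabolize D-glucose and sorbitol. If the sorbitol result is unclear, test an unrelated osmolyte before buying libraries.

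Then collect RNA from all four conditions in parallel, with independent biological replicates. Fit condition and batch, and extract these log fold changes with confidence intervals:

- Sorbitol versus water estimates the osmotic response.
- L-glucose versus sorbitol estimates the shared, nonosmotic glucose response.
- D-glucose versus L-glucose estimates the response that probably needs metabolism or stereospecific recognition.

They sum to D-glucose versus water. Their interpretation assumes comparable osmotic loads and effects that add on the log scale.

Build your thesis list from genes for which D-glucose differs from both water and sorbitol, then use L-glucose to sort them into shared and D-specific responses. Always test against sorbitol directly, because absence from the sorbitol hit list proves little. Genes moved alike by all three solutes are probably osmotic.

How widely L-glucose affects transcription is not well established, so let these contrasts decide gene by gene. Finding the mechanism will take further experiments.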